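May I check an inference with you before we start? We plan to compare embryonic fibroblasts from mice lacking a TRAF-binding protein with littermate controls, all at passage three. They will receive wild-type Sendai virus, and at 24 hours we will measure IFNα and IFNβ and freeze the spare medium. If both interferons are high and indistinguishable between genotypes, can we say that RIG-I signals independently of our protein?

Your claim would cover an entire pathway, while your evidence would cover one class of product after one stimulus. Pathways with parallel arms can maintain such a product despite losing a working part, so even a vigorous response may be insensitive to the loss.

In your experiment, that means a false verdict of independence. Wild-type Sendai induces equally strong interferon in normal and TRAF6-deficient fibroblasts, yet the deficient cells have impaired IL-6, and make less interferon when the virus is defective in its C or V antagonist. Antagonism is a reasonable guess at the cause. The evidence concerns only that adaptor, so yours may or may not follow it.

Report that secretion was unchanged with that virus, dose and time, and leave the protein's role open. Then thaw the spare medium and measure IL-6, confirming any drop by NF-κB DNA binding or IκBα transcripts in fresh cultures. Repeat the infection alongside established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Check IRF3 dimers, but also track IRF7 through IFNα transcripts other than α4, starting well before 24 hours, when the difference can already have reversed. Reserve the word "dispensable" for normal responses across those stimuli and branches.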